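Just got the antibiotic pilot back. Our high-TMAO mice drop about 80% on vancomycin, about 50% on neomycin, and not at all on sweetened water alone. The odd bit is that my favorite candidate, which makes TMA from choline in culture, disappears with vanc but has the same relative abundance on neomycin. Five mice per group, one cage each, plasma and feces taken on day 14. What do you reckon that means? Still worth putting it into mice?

Yes, it's still worth testing. Unchanged relative abundance doesn't mean unchanged numbers: if neomycin halved the total bacterial load, your candidate halved too, which would fit nicely. Alternatively, neomycin removed a second producer, such as one of the Enterobacteriaceae, or a partner that supports your candidate's activity. Vancomycin removes so much that the disappearance is only modest evidence, and with one cage per treatment, I wouldn't lean hard on 50% versus 80%.

Start with the day 14 feces. Measure the candidate and total 16S per gram by qPCR, ideally with cutC, the choline TMA-lyase gene. Fewer candidate copies would support the load explanation, while steady copies with less cutC would suggest another producer. If both hold steady, compare TMA production from labeled choline in fresh anaerobic fecal slurries next time.

Then check that TMAO stays down after vancomycin withdrawal for the length of your assay. If so, stop the drug and give treated high-TMAO mice about 10^8 CFU daily for eight days, with untreated and vancomycin-only controls from that colony given vehicle. These mice may retain partners that other recipients lack, though your candidate may not need any.

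If TMAO rebounds, give that dose on three occasions to low-TMAO mice, alongside vehicle and high-TMAO stool controls. A negative there is inconclusive even if stool works, since stool brings its own partners. If it won't establish, use germ-free mice carrying a community that makes no TMA, with and without your candidate. Use at least three cages per group and the same diet throughout, typically with 1% choline, and measure colonization, TMA and TMAO at baseline and days 7 and 14.

Females are preferable because their higher liver FMO3 gives a stronger TMAO signal. Bleed at a consistent time, too, since recent feeding shifts the levels considerably.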